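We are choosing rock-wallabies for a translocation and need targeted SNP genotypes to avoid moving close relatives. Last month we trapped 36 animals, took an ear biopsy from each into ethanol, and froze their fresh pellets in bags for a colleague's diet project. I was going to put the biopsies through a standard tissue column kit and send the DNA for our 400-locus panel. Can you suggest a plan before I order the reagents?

Your plan is sound. Pellet handling matters when faeces supply the host DNA, because freezing pellets and shaving them afterwards can leave most SNPs uncalled. In that situation I would pilot shaking fresh pellets in lysis buffer and freezing the wash. You have an ear biopsy from every animal, however, and those provide plenty of host DNA however the pellets were stored.

Order the tissue kit. Cut a small piece from each biopsy with clean instruments, keeping the remainder in reserve. Let the ethanol evaporate, digest with proteinase K and follow the manufacturer's column protocol, including an extraction blank. Measure the DNA by fluorometry and adjust it to the concentration your genotyping provider requests.

Submit a few duplicates to estimate genotyping error. When the calls arrive, divide each animal's uncalled loci by 400 and re-extract any sample that exceeds your threshold. Remove unreliable loci, then estimate pairwise relatedness and choose your animals. The pellets can stay in the freezer for your colleague.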